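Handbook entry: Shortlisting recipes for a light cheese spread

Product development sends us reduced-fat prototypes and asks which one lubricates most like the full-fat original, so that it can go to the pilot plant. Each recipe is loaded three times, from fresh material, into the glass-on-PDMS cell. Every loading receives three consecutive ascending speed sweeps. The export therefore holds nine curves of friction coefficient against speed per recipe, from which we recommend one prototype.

Sliding appears to break cheese emulsions, leaving a fat film that lowers friction more in some recipes than in others.

1. Build each recipe's Stribeck curve by averaging only its three first sweeps at each speed, because these are closest to intact spread. Give the standard deviation.
2. Choose the prototype from those curves, since including later sweeps can create a false match.
3. Average second and third sweeps separately, because their fall from the first indicates shear stability.
4. Taste before scaling up, as first sweeps are not proven to predict mouthfeel better.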